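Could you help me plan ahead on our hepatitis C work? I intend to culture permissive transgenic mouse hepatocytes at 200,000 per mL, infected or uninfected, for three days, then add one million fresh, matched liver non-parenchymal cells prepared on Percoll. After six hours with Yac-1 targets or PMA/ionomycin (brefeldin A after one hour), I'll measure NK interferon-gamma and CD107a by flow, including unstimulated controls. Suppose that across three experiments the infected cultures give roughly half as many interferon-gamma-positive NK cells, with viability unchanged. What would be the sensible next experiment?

I start with what differs between the wells besides infection. Virus stock brings producer-cell medium with it, and after three days the cultures could also differ in hepatocyte number or nutrient depletion. Those differences wouldn't cancel, but they would have to be substantial to halve a six-hour response. At this modest density, with viability unchanged, I think that is unlikely, particularly if the inoculum is washed off. Percoll and brefeldin effects should largely cancel, because both arms receive the same cell preparation and treatment.

Then I wonder about the other non-parenchymal cells. Monocytes, dendritic cells or lymphocytes could respond to infected hepatocytes and suppress NK cells, and myeloid cells can act within hours. To explain the whole effect, they would need to supply most of the suppression, which is possible, although direct hepatocyte signals are at least as plausible. Since the starting mixture is the same in both arms, this would still be a real consequence of infection. It concerns the route of suppression, which is the natural next question.

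I would therefore read the result as reduced NK interferon-gamma responsiveness in infected cultures, and next test whether it needs contact or accessory cells. I'd split one liver preparation into unsorted cells and negatively selected NK cells, keeping NK numbers equal, and put each either directly on the hepatocytes or across a 0.4 µm transwell. I'd compare infected, mock-supernatant and UV-inactivated-virus cultures, keeping the same stimuli and readouts, with Yac-1 cells in the NK compartment.

If purified NK cells remain suppressed, accessory cells aren't required. If separation rescues them, I'd pursue contact signals, starting with blockade of NKG2A or Qa-1. If suppression crosses the membrane, I'd transfer conditioned medium and neutralise candidates such as TGF-beta and IL-10. If only the unsorted preparation is suppressed, I'd add populations back, beginning with myeloid cells.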